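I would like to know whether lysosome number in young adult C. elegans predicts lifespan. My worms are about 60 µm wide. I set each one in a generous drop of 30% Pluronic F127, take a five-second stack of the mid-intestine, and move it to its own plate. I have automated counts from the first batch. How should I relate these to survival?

Secure the counts first, because uncompressed adults travel about 120 µm per stack, so lysosomes get missed or duplicated. Even 40 µm spacers leave about 24 µm. Start a new batch with 30 µm beads in the cold gel, pressing the coverslip onto them. Halving the worms' thickness provides enough friction to reach 1–2 µm, and they tolerate ten minutes well. Outcomes differ across labs, so verify stillness by time-lapse and include unmounted lifespan controls. Then register the stacks, count again, and use the counts in your survival model.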